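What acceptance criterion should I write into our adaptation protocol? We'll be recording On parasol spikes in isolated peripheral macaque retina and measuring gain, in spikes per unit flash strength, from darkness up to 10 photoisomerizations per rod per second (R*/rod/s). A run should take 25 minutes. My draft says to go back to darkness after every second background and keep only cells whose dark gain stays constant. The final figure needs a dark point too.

Going back to darkness is the standard move, but a good cell can fail that test. On parasol cells in isolated peripheral macaque retina reach their highest gain around 0.01 R*/rod/s. Dark gain is slightly lower, and part of that difference disappears after background light. Your rule could count this as instability.

I'd base acceptance on a background near 0.05 R*/rod/s. I can't claim it catches drift better than darkness, but gain there is stable and repeatable.

1. Screen fresh, dark-adapted cells for an average of 4–5 spikes per flash at 0.001–0.002 R*/rod. Darkness is fine at this stage.
2. Flash for 10 ms once a second. Tune the strength so responses stay similar across backgrounds and far from saturation.
3. Take off the preflash baseline, then divide by flash strength.
4. Revisit 0.05 R*/rod/s after every second background and compare gains. Don't reject a cell because its baseline firing is still creeping, as that continues for minutes while gain settles in seconds.

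For your dark point, run a separate check on fresh tissue. Pick two or three flash strengths and stick to them, because in darkness changing the strength changes the gain you calculate. Measure dark gain, sit in darkness for 25 minutes, and remeasure. Then do the dim reference, your backgrounds, and a second round of reference and darkness. Count a shift only if it stands out from trial-to-trial scatter.

If the reference shifts, or dark gain shifts before any background, you may have drift or incomplete recovery. Pause and retest, and exclude the data if the shift won't go away. If nothing shifts, your draft rule is fine for this protocol. If the only shift is in dark gain after light, try front-loading all the dark trials and normalizing to them, and accept cells on their gain at 0.05 R*/rod/s.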